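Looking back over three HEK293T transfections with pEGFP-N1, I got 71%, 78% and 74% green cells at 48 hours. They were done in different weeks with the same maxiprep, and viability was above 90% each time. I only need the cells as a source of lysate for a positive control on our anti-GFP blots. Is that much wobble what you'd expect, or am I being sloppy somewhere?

That's normal variation, and nothing here suggests sloppiness. A range of 71 to 78% across different weeks is very consistent for transient transfection. Small differences in confluence, passage number or counting easily account for it.

Any of the three will give you plenty of GFP for a positive control. Make one batch of lysate and freeze it in single-use aliquots in sample buffer. Start with just 1 to 2 µg of total protein per lane, since a full load can swamp neighbouring lanes, and look for the band at about 27 kDa.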